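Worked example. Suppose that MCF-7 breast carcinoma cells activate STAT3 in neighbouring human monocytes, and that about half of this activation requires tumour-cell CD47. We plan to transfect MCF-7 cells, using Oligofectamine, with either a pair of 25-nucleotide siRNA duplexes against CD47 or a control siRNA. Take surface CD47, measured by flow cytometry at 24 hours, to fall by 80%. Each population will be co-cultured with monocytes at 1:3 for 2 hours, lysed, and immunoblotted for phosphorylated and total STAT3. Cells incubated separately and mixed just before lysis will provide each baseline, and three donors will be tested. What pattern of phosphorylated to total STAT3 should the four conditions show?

We start with the siRNA, which could alter other transcripts or provoke cytokines that activate STAT3. Control siRNA matches the delivery, and each population's baseline captures changes in its own STAT3. A sequence-specific effect would have to rival half the monocyte response to erase the pattern, and nothing suggests that here.

Next we follow the signal into the monocytes. Removing 80% of CD47 from a response that is half dependent on it removes roughly 40%, assuming proportionality, or less if the remaining CD47 signals efficiently.

At lysis, we pool monocyte and MCF-7 STAT3. Tumour protein dilutes the ratio, but the cell proportions match throughout, so the order survives. Monocytes could also activate tumour STAT3, although that would have to dominate within two hours to hide the difference. Some blunting is more plausible.

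We therefore expect two similarly low baselines, the highest ratio in the control co-culture, and an intermediate ratio in the knockdown co-culture, retaining roughly 60% of the rise. If the baselines were 1 and the control 5, the knockdown would be about 3.4.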